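Dear colleague,

The red line on a rapid test is gold, held there by antibodies gripping the target. If the gold carries the same antibody as the line, adding more of it can make the line paler. It meets the target first, and probably leaves too few sites free for capture.

Channel physiologists know a similar pattern. A mouse potassium channel subunit, β3a, works well in frog eggs until an equal dose of RNA for human β2 all but hides it. The cause is unknown, but in both cases how well something performs depends on what else is seeking its partner.

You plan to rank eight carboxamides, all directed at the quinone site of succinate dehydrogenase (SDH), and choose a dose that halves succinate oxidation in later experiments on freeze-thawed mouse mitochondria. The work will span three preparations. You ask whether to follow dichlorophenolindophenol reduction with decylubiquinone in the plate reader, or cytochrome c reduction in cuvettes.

The first option introduces a second seeker. Decylubiquinone occupies the pocket that your compounds need, much as the gold's antibody is thought to cover the capture sites. They will look weaker than they are in unsupplemented membranes, and the dose you choose could inhibit more than you intend. I can't tell you by how much.

A strip maker can only reduce the detector, whereas you can do without added quinone altogether. Choose succinate:cytochrome c reductase, which runs on the endogenous pool. Set all three preparations to similar uninhibited SDH activity, since matching protein won't ensure that. Use 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone, preincubate with inhibitor at constant DMSO, and start with 40 µM oxidized cytochrome c, reading at 550 nm.

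Some of your compounds may also hit complex III, so retitrate all eight with 20 mM glycerol-3-phosphate, which reaches the same quinone pool without SDH. Pick one whose IC50 on that route is much higher, preferably over tenfold.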